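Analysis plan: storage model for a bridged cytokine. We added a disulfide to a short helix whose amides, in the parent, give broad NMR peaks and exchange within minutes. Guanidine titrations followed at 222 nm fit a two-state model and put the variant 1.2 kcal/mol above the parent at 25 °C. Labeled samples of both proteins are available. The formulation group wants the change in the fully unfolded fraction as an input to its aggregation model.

The model input will come from core amide exchange. The titration implies nearly eightfold less unfolded protein, but we will treat that as a likely ceiling and budget for almost no reduction. Ellipticity counts every helix, so anchoring a loose one can shift a smooth curve while leaving core opening nearly unchanged.

We will sample both proteins in matched D2O buffer on one schedule, concentrated between a quarter of the parent's core half-life and three half-lives, with a few later points. The target precision for rates is 5%. We will check self-association and confirm EX2 behavior, in which refolding outpaces chemical exchange.

For each amide, PF = k_intrinsic/k_observed. Only the most protected core sites will enter ΔΔG = RT ln(PF_variant/PF_parent), and the parent's unfolded fraction will be multiplied by exp(−ΔΔG/RT).

Amides near the bridge may slow more, so we will capture them in early spectra and report them separately. Aggregation will also be measured directly, because local stabilization may delay it. Evidence for this discrepancy is limited, so no fixed discount will replace the measurement.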